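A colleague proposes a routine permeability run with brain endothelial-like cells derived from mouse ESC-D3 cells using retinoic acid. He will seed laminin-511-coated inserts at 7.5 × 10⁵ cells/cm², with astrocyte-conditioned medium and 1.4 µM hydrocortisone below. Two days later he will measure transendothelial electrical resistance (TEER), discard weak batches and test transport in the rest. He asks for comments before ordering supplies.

A TEER reading reflects how well the cell layer blocks the flow of ions on the day it is taken. In these cultures, the seal builds for about a week. Resistance is still short of half its final level on day 3, then flattens at around 400 Ω·cm² near day 7. Why it takes so long has not been worked out.

The main fault in the plan is therefore its calendar. Two days suits many human iPSC-derived barriers, but here he would throw away sound batches and measure transport through unfinished ones. I recommend these revisions, of which the first matters most.

1. Move transport to day 7 or 8 after seeding, treating days 5–10 as the working window. Order enough medium for daily changes, and keep batches that start low.

2. Replace laminin-511 with 80 µg/mL collagen IV plus 20 µg/mL fibronectin. He can expect at least double the resistance. Laminin-211 at 10 µg/mL is only slightly behind this mixture.

3. Confirm that 10 µM all-trans retinoic acid is present both during endothelial differentiation and on the inserts. Without it, TEER gets to only about 100 Ω·cm².

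4. Raise seeding to 1 × 10⁶ cells/cm². This costs a third more cells and gives higher resistance.

5. Track TEER daily, subtracting a coated insert without cells and multiplying by membrane area. When it levels off, use inserts reading at least 300 Ω·cm².

6. If it settles below 300, inspect the retinoic acid, coating and seeding instead of extending the culture.

Cultures handled this way have low fluorescein permeability, about 2 × 10⁻⁵ cm/min, though the routine has not been tested side by side with two-day transport assays or less frequent feeding. He should order collagen IV and fibronectin and book the run for a week after seeding.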